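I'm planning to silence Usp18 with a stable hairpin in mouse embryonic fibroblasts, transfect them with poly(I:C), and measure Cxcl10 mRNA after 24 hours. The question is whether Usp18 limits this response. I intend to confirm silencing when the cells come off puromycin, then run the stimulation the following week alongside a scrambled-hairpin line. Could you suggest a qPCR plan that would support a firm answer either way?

Add Usp18 primers to the Cxcl10 run, using the same harvest RNA from both lines, mock-treated and stimulated. Divide knockdown by scrambled expression within each treatment.

Your post-selection check covers only resting cells. In tamoxifen-resistant T47D and MCF7 cells, a day of transfected poly(dA:dT) partly or fully restores hairpin-silenced FGFR1 mRNA while control levels stay flat. Whether your system behaves similarly is unsettled, so start with this check.

If silencing stays equally deep, interpret Cxcl10 normally. If the ratio climbs toward one and Cxcl10 shows no knockdown effect, call the experiment inconclusive.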